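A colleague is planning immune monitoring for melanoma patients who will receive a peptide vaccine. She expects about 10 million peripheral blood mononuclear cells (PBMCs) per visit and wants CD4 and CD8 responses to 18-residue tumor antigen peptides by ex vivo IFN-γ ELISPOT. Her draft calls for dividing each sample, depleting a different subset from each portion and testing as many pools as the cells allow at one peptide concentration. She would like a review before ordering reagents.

Build the assay around a single anti-CD8 separation with both fractions plated, and confirm it on these antigens before monitoring starts. The draft yields ten wells per subset at 500,000 starting PBMCs per well. Keeping the captured CD8 cells would yield twenty.

For known herpes simplex virus 2 responses, CD8 cells on M-450 Dynabeads produce about as many spots as CD4-depleted PBMCs. That agreement is not established for tumor antigens or for responses near the detection limit, which are likely here.

The procedure should read as follows.

1. Count the PBMCs, add about five washed M-450 anti-CD8 Dynabeads for each expected CD8 cell, and mix at 4°C for 20 minutes. Do not select with anti-CD4, as CD4 cells captured on beads give substantially fewer spots.
2. Place the tube on the magnet and transfer the free cells for the CD4 assay. Flow cytometry can confirm that more than 95% of CD8 cells are gone.
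3. Wash the captured cells twice and retain them with their beads for the CD8 assay. No added antigen-presenting cells are called for.
4. Bring each fraction to 1 ml per 5 million starting PBMCs and dispense 100 µl per well.
5. Replace the shared dose with final concentrations of 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4. In the herpes system, the low dose weakens or erases CD8 responses and the high dose reduces CD4 counts, so plan for the same here.
6. Incubate for 24 hours and express spots per 500,000 starting PBMCs.

For the preliminary check, choose two or three known responders, including a weak one. Prepare captured CD8 cells and CD4-depleted PBMCs from equal starting numbers, and run replicates at 3.3 µg/ml with matched DMSO-only controls. This tests performance without explaining it. If background is low and counts agree within replicate scatter, adopt the single separation. If not, retain both depletions.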